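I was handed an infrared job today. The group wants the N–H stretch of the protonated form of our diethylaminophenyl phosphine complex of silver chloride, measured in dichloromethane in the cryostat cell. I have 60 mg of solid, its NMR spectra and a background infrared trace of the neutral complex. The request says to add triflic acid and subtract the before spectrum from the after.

My difficulty is that a difference spectrum would show new bands even if the complex fell apart. With triflate, nothing stops labile silver from leaving as AgCl while the proton ends up on phosphorus, and the cryostat is unlikely to save it. I will use HCl, whose chloride seems to keep silver attached as an anionic dichloride.

I need an NMR check first. I will put 10 mg in CD₂Cl₂, cool it on dry ice and dose it with one equivalent of 4 M HCl in dioxane, or 0.25 µL per µmol. A phosphorus hump at −70 °C will not discourage me. I will try −60 °C, then −50 °C, seeking a silver doublet with the proton decoupler on, plus an N–H near 10 ppm.

Only then will I fill the precooled cell, keeping the transfer below −50 °C and running a matching acid and dioxane blank. The precedent is just one ligand, so I must check that ours lasts as long as the measurement. My report will attribute the band to a probable zwitterion, without claiming a hydrogen bond to silver.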